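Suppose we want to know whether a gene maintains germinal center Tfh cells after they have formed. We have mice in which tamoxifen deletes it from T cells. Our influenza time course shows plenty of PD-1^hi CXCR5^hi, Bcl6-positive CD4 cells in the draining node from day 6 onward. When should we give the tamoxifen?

Most of you would choose day 6, but you could then be disrupting formation and calling it maintenance. Those cells precede germinal centers, and their Bcl6 merely matches that of intermediate PD-1+ CXCR5+ cells. The same gate becomes far brighter as germinal centers mature. So compare mean Bcl6 fluorescence between the two gates, count germinal center B cells, and examine sections. Delete once germinal centers exist and the high gate clearly exceeds intermediate, probably near day 14. Laboratories disagree somewhat on this pattern, so check it in your colony first.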